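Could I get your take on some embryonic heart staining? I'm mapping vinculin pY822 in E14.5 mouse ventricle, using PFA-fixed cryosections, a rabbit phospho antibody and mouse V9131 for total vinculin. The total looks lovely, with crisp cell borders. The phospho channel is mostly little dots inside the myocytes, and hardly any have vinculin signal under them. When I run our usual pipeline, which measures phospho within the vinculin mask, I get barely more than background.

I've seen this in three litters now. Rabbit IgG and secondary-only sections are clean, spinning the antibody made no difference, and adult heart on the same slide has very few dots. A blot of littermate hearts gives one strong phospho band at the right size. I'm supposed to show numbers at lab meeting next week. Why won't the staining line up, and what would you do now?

Your mask is probably discarding real signal. In developing mouse heart, pY822 vinculin is mostly in cytoplasmic puncta that V9131 doesn't label, possibly because an altered conformation hides its epitope. Few dots in adult heart fits, since pY822 falls after birth.

For lab meeting, drop the vinculin mask and measure background-subtracted phospho intensity and puncta per myocyte area in single confocal planes, setting thresholds from your IgG controls. Define myocytes with alpha-actinin and junctions with N-cadherin, then divide mean junctional by mean cytoplasmic intensity. Avoid pixelwise phospho-to-total ratios or proximity ligation with this pair, since they see different pools. I'd also blot phospho and total vinculin across three litters, expecting a higher ratio than in adults.

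Your controls argue against aggregates and secondary background, but a clean denaturing blot doesn't validate tissue staining. This week, try another pY822 antibody, lambda phosphatase versus buffer alone, and competition with phosphorylated versus unphosphorylated peptide. Dots that survive effective dephosphorylation aren't pY822, although losing them could still mean another phosphoprotein. The decisive test is Y822F material, or vinculin knockdown or knockout in embryonic myocytes. Meanwhile, present them as probable pY822 vinculin.

A second total antibody against a different region may find the dots, but a negative result won't rule them out, and V4505 misses them too. If one works, use it to confirm your band by immunoprecipitating vinculin and probing for pY822. Fix fresh hearts promptly with 1 mM activated orthovanadate in the dissection buffer to preserve phosphorylation, but expect weak border signal even then.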